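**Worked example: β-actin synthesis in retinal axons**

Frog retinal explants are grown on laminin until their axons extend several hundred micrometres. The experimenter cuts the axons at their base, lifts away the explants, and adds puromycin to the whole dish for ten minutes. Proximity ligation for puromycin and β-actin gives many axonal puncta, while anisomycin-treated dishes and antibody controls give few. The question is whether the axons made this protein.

The natural first step is to compare puncta per axonal area with the anisomycin control, and here that is correct. In intact neurons, labelling cell bodies can produce distant axonal signal within minutes, so puromycin must be restricted to axons and crossover checked in each direction. These explants, however, were removed before labelling, leaving no cell bodies to contribute. Make the usual comparison across independent cultures, and read a consistent, specific excess as axonal synthesis. Individual puncta need not pinpoint ribosomes, since labelled chains are released.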